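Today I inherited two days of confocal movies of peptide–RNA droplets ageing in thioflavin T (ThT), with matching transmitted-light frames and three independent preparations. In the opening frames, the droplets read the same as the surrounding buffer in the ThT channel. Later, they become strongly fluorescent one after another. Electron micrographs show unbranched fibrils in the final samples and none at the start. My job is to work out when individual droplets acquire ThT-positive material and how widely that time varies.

Most people would outline each droplet and follow its intensity, and that is what I will do. It goes wrong when fresh condensates already glow, probably through viscous restriction of the dye. Brightness can then suggest amyloid too early, or appear constant while fibrils form, and timing has to come from a bulk ThT half-time. My droplets start at buffer level and then light up clearly, so there is no initial glow to confuse with the event I am scoring.

1. I will confirm from the metadata that laser power, gain and pinhole stayed fixed, and convert frame numbers into time since mixing.

2. I will correct drift and draw outlines in transmitted light, so that dark droplets are counted too.

3. I will track each droplet, ending its record if it fuses or leaves focus, and flag any saturated frames.

4. For every frame, I will subtract the nearby buffer intensity from the mean intensity inside the outline.

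5. I will set one threshold from the early frames, starting with the baseline mean plus five standard deviations. Onset will be the first of three consecutive frames above it. I will also vary the threshold to see whether the conclusion depends on my choice.

6. Droplets that never cross, or are lost beforehand, will stay in the analysis as censored observations. Discarding those that remain dark would make onset look too early.

7. I will plot a Kaplan–Meier curve for each preparation and report the median onset and quartiles wherever they are reached. The preparations are my independent replicates.

I will label the result as the onset of detectable ThT fluorescence in individual droplets. The existing electron micrographs support fibril formation in these samples, and the movies supply the timing I was asked for.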